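Inspecting deer hides is meant to reveal which parasitic worms live beneath the skin. Skinning, however, sorts the species. One worm's nodules cling to the hide, while another's mostly remain on the carcass, so a survey of hides alone can miss the second entirely.

Dissection sorts material too. In a crab's hormone-storing pericardial organs, one molting hormone occupies small regions that are easily left behind, and an incomplete organ can appear to have discharged it. Both errors arise because the target is unevenly arranged and only some locations are recovered.

**Worked case**

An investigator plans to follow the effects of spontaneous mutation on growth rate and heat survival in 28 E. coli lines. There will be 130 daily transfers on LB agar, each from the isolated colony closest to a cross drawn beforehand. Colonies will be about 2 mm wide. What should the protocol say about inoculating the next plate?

A colony is wider than a toothpick's tip, so a touch recovers only one location. If its occupants are distinctive, their traits will be overrepresented. The touched region is equivalent to the hide or the recovered piece of organ, and the remainder to the tissue left behind.

The center probably favors stress survival, and the edge rapid growth. Taking the former overstates the growth cost of mutation, and taking the latter understates it. A surveyor can examine both surfaces separately, but a line continues through just one cell, so here the regions must be combined before that cell is drawn.

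The protocol must treat position as a source of selection, since center-picked lines become slower growing and more heat tolerant than edge-picked lines. It should read: "At 24 hours, lift the entire designated colony, including its rim and avoiding its neighbors. Vortex in 1 mL of sterile phosphate-buffered saline until no clumps remain. Spread promptly, at a dilution previously found to give well-separated colonies."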